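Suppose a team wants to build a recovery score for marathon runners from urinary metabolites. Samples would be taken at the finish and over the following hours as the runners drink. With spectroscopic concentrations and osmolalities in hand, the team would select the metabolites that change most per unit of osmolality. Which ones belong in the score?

Let osmolality be O. A metabolite that dilutes with urine reads aO, so division returns a. A dilution-independent reading b returns b/O, which quadruples when O falls fourfold. The score would then reward drinking.

Before selecting, inspect weak peaks and plot log raw concentration against log O, looking for slopes near one. Why do some peaks become unquantifiable? The best guess is that dilution sinks them toward background. Try excluding broadly unreliable analytes and narrow-range ones unrelated to O, sparing any real rise revealed by serial dilution and timed excretion. Build the score from those that pass.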